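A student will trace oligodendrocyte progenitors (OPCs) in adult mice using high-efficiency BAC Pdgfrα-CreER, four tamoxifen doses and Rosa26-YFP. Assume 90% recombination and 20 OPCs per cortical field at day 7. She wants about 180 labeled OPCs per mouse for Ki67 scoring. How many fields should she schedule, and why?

The calculation assumes that labeled cells can be picked out individually, which depends on the driver and reporter as a combination. With Tau-mGFP, this driver (the Kang line) can produce such widespread labeling that cells cannot be distinguished, even after one dose. Tracing then calls for the less efficient Rivers Pdgfrα-CreERT2, with confirmation by Kang and EdU, and the yield per field would fall.

Her reporter, however, is Rosa26-YFP, with which Kang is established as specific. She can keep the driver and take its efficiency at face value. Each field should supply 20 × 0.9 = 18 labeled OPCs, so she should schedule ten fields per mouse and calculate one Ki67-positive fraction for each animal.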